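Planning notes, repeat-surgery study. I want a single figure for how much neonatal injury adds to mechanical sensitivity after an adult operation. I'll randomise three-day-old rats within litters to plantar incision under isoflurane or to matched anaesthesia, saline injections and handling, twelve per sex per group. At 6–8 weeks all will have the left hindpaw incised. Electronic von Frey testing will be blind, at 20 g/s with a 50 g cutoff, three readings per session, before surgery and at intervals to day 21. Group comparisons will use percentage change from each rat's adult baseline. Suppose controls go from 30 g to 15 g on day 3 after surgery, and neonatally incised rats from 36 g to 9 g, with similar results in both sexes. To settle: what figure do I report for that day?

Let's put the numbers up. Controls fall from 30 g to 15 g, losing 50%, and neonatally incised rats fall from 36 g to 9 g, losing 75%.

Could the higher baseline manufacture that difference? It would if both groups landed at the same threshold: 36 g to 15 g is a 58% fall, giving an apparent excess of about eight points. But our injured group starts higher and ends 6 g lower. The absolute thresholds and the percentage changes agree, so the extra sensitivity is real.

Next we take the neonatal procedures. Isoflurane can affect the developing nervous system, needles are small injuries, and handling separates pups from the dam. With those exposures matched and allocation within litters, they are unlikely to explain the gap, and we are measuring what incision adds to them.

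Then there is the probe. At 20 g/s, a reaction delay of roughly 50–100 ms adds 1–2 g in both groups, leaving the gap in grams intact and shifting the percentages only slightly. The 50 g cutoff might clip a few high baselines, but that would slightly understate the injured group's fall.

For day 3, we report a 25 percentage point greater fall in withdrawal threshold after neonatal incision, 75% versus 50%. We calculate the final estimate and its confidence interval from each rat's own percentage change, allowing for litter and sex, and show the raw thresholds alongside it.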